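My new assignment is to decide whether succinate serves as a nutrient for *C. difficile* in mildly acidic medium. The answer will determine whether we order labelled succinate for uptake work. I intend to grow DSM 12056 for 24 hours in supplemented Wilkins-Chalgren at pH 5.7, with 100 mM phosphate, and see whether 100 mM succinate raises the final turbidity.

Each reading will come from whatever succinate contributes as food, minus whatever harm the mixture does. That second part is large here. This strain tolerates either ingredient at 100 mM, but the pair leaves only about a quarter of the turbidity. My phosphate-only tube would look fine, and I could dismiss succinate for the wrong reason.

I'll therefore grow it with and without succinate at 0, 10, 50 and 100 mM phosphate, judging each against its own succinate-free partner and logging pH at both ends. Another pair gets NaCl instead of phosphate, at equal ionic strength. After excluding pH differences, I'll try the lowest phosphate that keeps drift within about 0.2–0.3 units.

Can I count on that working? No. The mechanism is unresolved, and 10–50 mM hasn't been shown to both hold pH and spare succinate cultures. If the shift lingers, I'll reduce salt when NaCl matched to the weaker buffer shares it, or swap buffers when it doesn't. The label order waits until I've tested succinate in a medium that passes both checks.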